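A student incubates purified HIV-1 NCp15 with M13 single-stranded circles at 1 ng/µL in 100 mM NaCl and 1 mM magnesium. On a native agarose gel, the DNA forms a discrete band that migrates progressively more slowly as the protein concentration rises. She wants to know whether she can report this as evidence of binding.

Question 1. When would looking only for slower bands miss nucleocapsid binding?

It would do so when near-saturating mature NCp7 compacts long, dilute single-stranded circles in magnesium, making them outrun free DNA.

Question 2. Does that concern apply here?

It does not. Her protein is the precursor NCp15, which coats the circles without strongly compacting them. Added mass and neutralized charge therefore slow the DNA.

Question 3. How should she proceed?

She should report binding in the usual way, plotting the band's retardation relative to the protein-free lane against NCp15 concentration.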